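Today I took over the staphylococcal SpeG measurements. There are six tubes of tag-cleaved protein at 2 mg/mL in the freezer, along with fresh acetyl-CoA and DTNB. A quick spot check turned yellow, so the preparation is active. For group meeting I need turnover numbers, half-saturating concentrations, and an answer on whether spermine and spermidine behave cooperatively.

Reaching nanomolar enzyme takes several dilutions, and each must contain the test polyamine, which appears to prime SpeG. Using plain buffer and adding enzyme last could cost me around a thousandfold in apparent efficiency and make spermine look cooperative.

I'll use 4 mM for storage and 0.4 mM at 40×, counting 10 µM final carryover. I'll pre-incubate at each concentration, extending this until rates settle, and start with acetyl-CoA. Spermine should be hyperbolic, though spermidine may stay sigmoidal. Priming may not explain the entire difference, so I'll run matched unprimed wells alongside.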